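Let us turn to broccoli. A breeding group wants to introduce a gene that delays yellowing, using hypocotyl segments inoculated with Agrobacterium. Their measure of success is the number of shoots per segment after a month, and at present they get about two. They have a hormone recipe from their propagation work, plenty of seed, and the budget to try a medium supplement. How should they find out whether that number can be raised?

Most people would stir the supplement into the co-cultivation medium and abandon it if nothing changed. That tests only one moment, and it may be the wrong one. In Chinese cabbage, the immunity-dampening drug tenoxicam gives about a third more shoots when the donor seeds germinate on it at 50 µM. Supply it alongside the bacteria, or while shoots are forming, and you gain nothing.

Will broccoli behave likewise? We cannot assume so. Support for that timing is slim, and the drug does not work in every Brassica. So set up four groups: solvent only, and 50 µM tenoxicam during germination only, co-cultivation only or shoot induction only. Aim for three replicates of 50 segments each, inoculate them all, and divide total shoots by segments. Keep an uninoculated set too, because infection itself can halve regeneration.

And question that propagation recipe. Infected cabbage tissue wants more NAA than clean tissue does, and broccoli might as well. With cytokinin unchanged, try the present NAA dose and several above it, all on inoculated segments.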